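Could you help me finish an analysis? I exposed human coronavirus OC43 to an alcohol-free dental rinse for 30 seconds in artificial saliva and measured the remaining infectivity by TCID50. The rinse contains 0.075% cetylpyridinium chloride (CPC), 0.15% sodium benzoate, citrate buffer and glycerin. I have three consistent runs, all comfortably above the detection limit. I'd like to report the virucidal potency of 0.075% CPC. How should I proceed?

A quick write-up would credit CPC with the rinse's log reduction, and that would probably be too low. Benzoate can inhibit CPC enough to cost a couple of logs. Your runs would agree regardless, because each contained the same preservative. The essential addition is a test of CPC by itself.

1. Review the whole formula, looking first for aromatic or hydrophobic anions. Convert using mM = 10,000 × percent (w/v) / molecular weight. Your sodium benzoate (144 g/mol) is about 10 mM and your CPC (340 g/mol) about 2.2 mM, so the main suspect is in large excess. Citrate is much less likely to matter.

2. Set up the rinse, 0.075% CPC alone, and that CPC with 0.15% sodium benzoate. Give any other suspect its own tube with CPC, and include the CPC-free base if you can. Keep pH, artificial saliva, final concentrations and the 30 seconds the same throughout.

3. End each exposure promptly on a size-exclusion spin column. Measure virus recovery and the eluate's toxicity to your cells, since these set the measurable range for each solution.

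4. Compute log10(control titer / treated titer) against controls that also passed through columns. If benzoate lowers this by more than your replicate scatter, you have antagonism. If CPC leaves nothing detectable both with and without benzoate, repeat with a shorter exposure or dilute both equally.

5. Compare the rebuilt mixture with the rinse. Any leftover difference points to another interaction or a different CPC content.

Support for the benzoate effect comes from small in vitro work on one SARS-CoV-2 strain, so measure it for OC43 and don't add a fixed correction. If you must submit now, report the rinse's activity, state that it probably underestimates CPC alone, and recommend this comparison.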